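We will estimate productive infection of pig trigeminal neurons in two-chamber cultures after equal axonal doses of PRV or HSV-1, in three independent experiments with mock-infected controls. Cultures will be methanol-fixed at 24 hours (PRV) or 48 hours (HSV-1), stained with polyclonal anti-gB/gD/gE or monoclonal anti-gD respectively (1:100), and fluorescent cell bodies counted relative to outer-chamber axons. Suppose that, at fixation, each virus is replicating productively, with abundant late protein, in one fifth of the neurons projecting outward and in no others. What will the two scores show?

Let's imagine we got misleading scores despite clean mocks, and work backwards. Mocks reveal background staining, but they cannot reveal infected neurons that we missed, so the step to examine is detection.

The polyclonal reagent sees several PRV glycoproteins, whereas the monoclonal sees one HSV-1 epitope. Could that make PRV look more successful? It could if many infected neurons sat near the detection threshold. To halve the HSV-1 score, we would have to miss half of its positive cells. Here, though, every productively infected neuron contains abundant late protein, and gD is a plentiful, readily stained antigen. Methanol would have to largely destroy that particular epitope, which is possible but not expected with an antibody suited to immunofluorescence, and would show up as conspicuously poor staining. We may get different brightness, but a cell counts once however bright it is.

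Next we look at the denominator. If axons branch or bundle, counting them will not give exactly the number of projecting neurons. That could shift the absolute percentages, but we use the same culture system and counting rule for both viruses, so it is unlikely to separate them. The different fixation times add no discrepancy either, because we have specified the infected fraction at fixation, with no other neurons infected.

We should therefore expect both scores to be about 20%, or roughly one fluorescent cell body per five outward axons. They will correctly show similar productive infection for PRV at 24 hours and HSV-1 at 48 hours.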